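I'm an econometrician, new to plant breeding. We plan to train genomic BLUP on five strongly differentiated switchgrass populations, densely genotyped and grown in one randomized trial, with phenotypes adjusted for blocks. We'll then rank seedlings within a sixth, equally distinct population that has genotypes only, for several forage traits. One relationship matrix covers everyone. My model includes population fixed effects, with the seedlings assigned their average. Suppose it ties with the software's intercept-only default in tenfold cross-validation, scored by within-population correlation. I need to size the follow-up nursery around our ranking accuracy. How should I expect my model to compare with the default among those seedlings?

Assigning seedlings the average population effect adds a constant and cannot change their ranks. Any difference must come from the estimated marker effects. Population fixed effects restrict that estimation to variation within populations, while the default also learns from differences among their means.

In econometrics, the within estimator earns its place by removing confounded group effects. In one randomized trial, however, population differences are largely genetic, so absorbing them discards real signal. Alleles that distinguish good populations from poor ones may segregate in the sixth. Against that, five means supply only four contrasts, and strong differentiation spreads their signal over many irrelevant markers. The lost information is probably modest, and greatest for traits under divergent selection.

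The tie might seem to show that this information is worthless. But tenfold validation leaves members of every test plant's population in training. Their shared haplotypes drive prediction and can swamp the contribution from population means. The seedlings have no such relatives, and their allele frequencies and marker linkage patterns differ. With the main source of accuracy gone, information that was negligible in validation could matter more.

The fixed effects model should therefore be expected to do about as well or somewhat worse than the default on average, with reversals possible for individual traits. That direction is only moderately certain, and results differ between labs. It is much more certain that both will fall well below their tenfold accuracy, possibly to near zero.

Compare the models by leaving out one whole population at a time and scoring within it. Keep the default unless fixed effects win consistently, and size the nursery using the lower end of those five accuracies.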